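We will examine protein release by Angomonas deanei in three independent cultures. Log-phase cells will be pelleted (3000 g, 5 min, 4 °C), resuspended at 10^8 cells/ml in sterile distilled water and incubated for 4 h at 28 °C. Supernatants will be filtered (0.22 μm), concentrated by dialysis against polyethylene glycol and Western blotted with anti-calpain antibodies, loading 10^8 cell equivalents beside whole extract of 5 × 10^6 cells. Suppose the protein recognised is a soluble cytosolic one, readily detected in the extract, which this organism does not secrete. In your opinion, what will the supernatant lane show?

Let's follow a cell out of the pellet. It tolerates the brief cold spin, but then we move it from medium at roughly 300 mOsm into almost none. Water enters within seconds, and the cell swells and rounds. Its microtubule corset, contractile vacuole and release of osmolytes offer some protection, but it must keep expelling water for four hours without food. We should expect a substantial fraction of the cells to leak or burst.

Now we follow the spilled protein. The filter removes cells but passes soluble proteins, and dialysis against polyethylene glycol concentrates them. How much damage would matter? We load 10^8 cell equivalents beside 5 × 10^6, a twentyfold excess. With full recovery, just 5% lysis would match the extract band, and 1% might be visible. Distilled water is likely to exceed that comfortably.

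Could released proteases or handling losses erase the signal? They might weaken it or generate fragments, but with this loading they would have to remove nearly all the antigen, which is unlikely.

So we expect a clear band at the same size as in the extract, probably as strong or stronger, perhaps with smaller fragments, even though the protein is not secreted. To study release by living cells, we should use isotonic buffer with glucose, shorten the incubation, and check cell numbers and membrane integrity before and after. We should also blot a known cytosolic marker against an extract dilution series, accepting secretion only if our protein's released fraction clearly exceeds the marker's.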